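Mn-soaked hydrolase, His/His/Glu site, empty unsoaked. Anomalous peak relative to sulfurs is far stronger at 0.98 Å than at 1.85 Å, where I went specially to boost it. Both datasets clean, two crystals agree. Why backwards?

The site probably holds stray zinc picked up during the soak, perhaps mixed with manganese. Manganese's signal relative to sulfur should be similar at both wavelengths, whereas zinc's f″ falls from about 2.5 to 1 electron at 1.85 Å while sulfur's triples. Nickel, copper or iron would behave similarly.

- Take an emission spectrum at 0.98 Å from a back-soaked crystal to see which are present.
- On one crystal, collect at 1.27 and 1.30 Å for zinc and 1.85 and 1.92 Å for manganese. A drop relative to sulfurs at the longer wavelength of a pair places that metal in the site, and drops in both mean a mixture. Also bracket copper (1.38 Å), nickel (1.49 Å) or iron (1.74 Å) if seen.
- To get more manganese in, resoak with high-purity salt in Chelex-treated mother liquor, then recheck both edges, since a manganese jump alone does not exclude zinc. At 10 mM Mn, even 0.01% zinc supplies 1 µM of a much tighter binder.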